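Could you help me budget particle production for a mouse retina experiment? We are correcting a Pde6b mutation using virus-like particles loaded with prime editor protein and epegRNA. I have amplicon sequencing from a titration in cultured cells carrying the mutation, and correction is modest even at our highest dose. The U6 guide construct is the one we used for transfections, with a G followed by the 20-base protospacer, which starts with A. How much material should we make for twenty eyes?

Rebuild the guide before setting the budget, because your titration may overstate how much material you need. The leading G makes your spacer 21 nucleotides long. Continuous expression can mask the drawback, but particles give one brief dose in which guide is often limiting. At some sites, the extension leaves only a third to a fifth of the attainable editing, probably in part through weaker loading.

Clone two 20-nucleotide spacers, one starting with the natural A and one with that A changed to G. Confirm that the backbone adds no further G. Prepare both alongside your present construct, then repeat the titration with replicates at equal particle numbers. Sequence around day three, and divide indel-free corrected reads by total aligned reads. Pick the guide on the rising part of the curves, since a plateau hides differences.

Take that guide into a small dose-finding pilot in eyes. The benefit depends on sequence and the evidence is limited to a few sites in culture, so do not simply divide your budget by five. Make twenty times the per-eye dose that the pilot supports, plus an allowance for handling losses.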